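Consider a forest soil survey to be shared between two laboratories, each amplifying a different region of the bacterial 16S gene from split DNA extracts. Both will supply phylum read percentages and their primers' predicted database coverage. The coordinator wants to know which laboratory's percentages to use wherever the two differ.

Start from how reads arise. Let group i hold a fraction pᵢ of the starting gene copies and be amplified by a factor Aᵢ. Its read share is approximately rᵢ = pᵢAᵢ / Σⱼ pⱼAⱼ. Hence rᵢ/pᵢ is the group's amplification divided by the sample's abundance-weighted average.

Coverage is the fraction of database entries passing a matching cutoff. It supplies neither the numerator nor the denominator, and so cannot fix whether that ratio exceeds one. Indeed, a forest soil phylum predicted to be poorly covered can be more prominent in reads than in qPCR.

Use prediction to choose what to assay, calculating both weighted scores and bare mismatch numbers, since the latter can resemble sequencing more closely. Then estimate pᵢ separately on the same replicated extracts: qᵢ = group qPCR copies / total bacterial copies. Do this for dominant groups and predicted gaps, and test whether rᵢ/qᵢ departs from one, upward or downward, beyond replicate variation.

As qᵢ also relies on primers, resolve important disagreements by measuring a mock community both ways. The coordinator should adopt the pair that best combines qPCR agreement, richness at equal depth and few organelle reads.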